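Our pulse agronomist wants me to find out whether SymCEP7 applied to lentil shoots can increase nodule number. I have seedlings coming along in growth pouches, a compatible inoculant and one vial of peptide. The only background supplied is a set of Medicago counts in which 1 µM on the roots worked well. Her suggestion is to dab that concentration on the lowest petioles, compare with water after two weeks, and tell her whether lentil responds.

I could wrongly write off lentil with that single dose. Even in Medicago, moving 1 µM from roots to petioles turns promotion into fewer and later nodules. The useful shoot range there is 10 pM to 10 nM, and the benefit is gone at 100 nM. Shoot application probably reaches the receptor more easily because it avoids the root endodermis.

Shoot dosing at 10 nM also promotes nodulation in Lotus and white clover, so it is a sensible first guess. I cannot assume any threshold for lentil in pouches, though.

I will run water and every tenfold step from 1 pM to 1 µM, with about 24 plants each, keeping drops off the wick. Treatment will start at inoculation and continue daily for five days. Starting a day late seems ineffective in Medicago, but support for that is slight, so I will add a delayed 10 nM group.

I will count early and at two weeks, test each dose separately against water in both directions, and repeat. If I find only inhibition or no change, I will dilute further before reporting.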